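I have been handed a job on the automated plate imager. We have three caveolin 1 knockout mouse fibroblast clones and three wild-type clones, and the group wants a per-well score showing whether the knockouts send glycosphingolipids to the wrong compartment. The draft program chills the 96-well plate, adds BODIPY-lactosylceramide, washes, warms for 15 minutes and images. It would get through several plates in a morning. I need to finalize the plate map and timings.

That schedule would probably give me very precise evidence of no difference. Caveolae bud slowly, so other routes likely carry most early uptake, and missorting takes hours of excess lipid to appear. Delaying the read after a cold pulse supplies no more lipid, so I cannot count on that either.

My test wells will sit in 5 µM albumin-complexed probe for 3 hours at 37 °C. I will wash, chase for 1 hour without probe, add 20 nM LysoTracker Deep Red near the end, and image live, staggering wells to equalize timing. The score will be each cell's background-corrected BODIPY inside the LysoTracker mask divided by its total. Shifting one channel by more than a punctum's width gives me chance overlap.

I expect Golgi-like signal in wild type and lysosomal puncta in knockouts. Cold-only and 15-minute wells stay on the map as controls that should match.

The evidence is mostly qualitative and labs disagree, so I will inspect one pilot plate, clone by clone, before trusting the score.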